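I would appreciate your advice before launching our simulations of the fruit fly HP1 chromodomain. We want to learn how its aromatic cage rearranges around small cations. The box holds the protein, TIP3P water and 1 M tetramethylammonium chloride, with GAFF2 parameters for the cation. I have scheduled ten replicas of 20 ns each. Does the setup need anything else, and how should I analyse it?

Go ahead with your standard parameters. Extra repulsion between probes becomes useful when aromatic molecules near 1 M stack together, as even charged ones can, leaving fewer available to the protein. Tetramethylammonium has no aromatic ring and cannot π-stack, so there is no reason to add a repulsive dummy atom. Run the replicas, make the usual check that the box has mixed, and discard the first 10 ns of each. Then cluster on cage side-chain RMSD and inspect pocket volumes and cross-cage distances, including those of sparsely populated clusters.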